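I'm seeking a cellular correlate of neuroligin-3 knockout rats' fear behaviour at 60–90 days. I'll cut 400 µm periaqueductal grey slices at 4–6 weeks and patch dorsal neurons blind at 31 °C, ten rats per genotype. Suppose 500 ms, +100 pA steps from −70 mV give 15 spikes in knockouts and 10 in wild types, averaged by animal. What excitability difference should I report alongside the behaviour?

Your slices come from rats aged 28–42 days, roughly three to nine weeks younger than those in the behavioural tests. That is a common compromise, since increasing myelination makes older midbrain tissue harder to keep healthy and patch. For the gap to mislead you, the genotype effect would have to fade or reverse during adolescence. That is possible, but the knockout is lifelong, the periaqueductal grey already supports defensive behaviour by weaning, and you are recording after the steepest early changes in membrane properties. Both genotypes are also sampled over the same age range, so normal maturation would not itself create the difference. For identifying a candidate correlate, the age choice is reasonable.

Report that dorsal periaqueductal grey neurons from 4–6-week-old knockouts fired 50% more spikes than wild-type neurons: 15 versus 10 during a 500 ms, +100 pA step from −70 mV at 31 °C. That is five extra spikes, or a mean rate of 30 versus 20 Hz. Give the confidence interval for the difference and base the test on ten animals per genotype, as your averaging allows, with cell numbers listed separately.

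Alongside the behaviour, describe this as increased excitability in a region that drives defensive responses, present before the age of behavioural testing. With both ages stated, it stands as a candidate cellular correlate of the fear phenotype at 60–90 days.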